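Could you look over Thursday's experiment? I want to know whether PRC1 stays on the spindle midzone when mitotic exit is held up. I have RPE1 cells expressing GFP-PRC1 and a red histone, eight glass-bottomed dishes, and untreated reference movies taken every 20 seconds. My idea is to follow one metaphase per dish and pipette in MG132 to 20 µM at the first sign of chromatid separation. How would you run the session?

The usual approach is to dose at separation, and its flaw is that a slowly responding cell exits before the drug acts. That happens in Drosophila S2 cells, where you must treat many marked metaphases and select those separating about 30–60 minutes later. Your cells are RPE1, which respond promptly, so keep your plan.

Have warm, diluted drug ready before you start watching. At the first frame showing separation, bring the dish to 20 µM, record the time and leave the drug in. Do not wait to admire a clear gap, because being 1–2 minutes early works, whereas being 1–2 minutes late fails.

Film well beyond the exit time in your reference movies. Accept cells whose chromatids remain apart and condensed without reforming nuclei. In one dish, add 10 µM RO-3306 after 30–60 minutes of arrest, which should release the cell almost at once.

Measure PRC1 only before any metaphase-like rearrangement or formation of separate spindles. Interpret it alongside your untreated anaphases, since the held cells retain Cdk1 activity.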